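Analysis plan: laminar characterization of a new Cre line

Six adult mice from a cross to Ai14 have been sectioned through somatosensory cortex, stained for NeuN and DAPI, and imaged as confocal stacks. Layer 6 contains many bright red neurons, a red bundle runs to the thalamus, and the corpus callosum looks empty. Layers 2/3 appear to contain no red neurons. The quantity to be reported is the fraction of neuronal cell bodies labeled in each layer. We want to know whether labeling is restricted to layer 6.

Missing reporter signal is unreliable when it is used to rule out an axonal projection. Thin or scattered fibers can remain invisible beside a bright bundle, and labeling in both hemispheres obscures where branches come from. Such a question calls for strong Cre-dependent viral labeling on one side. Our measurement, however, is a count of cell bodies. These are large, fill well with tdTomato and are scored where they lie, so the existing reporter material is suitable and the standard analysis applies.

1. Select sections at regular intervals through somatosensory cortex, using a random starting section for each mouse.

2. Draw layer boundaries from DAPI and NeuN with the red channel hidden, so that the labeling does not influence the borders.

3. Place counting frames systematically within every layer. Count a neuron only when its nucleus first comes into focus within the sampled depth, and apply the same edge rules throughout.

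4. Score each counted neuron for tdTomato using one criterion fixed in advance. Require a filled soma around the nucleus, and inspect adjacent optical planes to exclude red processes passing over an unlabeled cell.

5. For each mouse and layer, divide the number of neurons positive for both tdTomato and NeuN by the total number of NeuN-positive neurons counted. List any red cells lacking NeuN separately.

6. Plot the value for every mouse and summarize across animals, treating the mouse as the unit of replication. Give the number of neurons examined wherever the labeled count is zero.

7. If labeled neurons occur only in layer 6, report that neuronal labeling was restricted to that layer in the sampled cortex. Otherwise, give the fractions found elsewhere.

The appearance of the callosum enters none of these calculations, and we will draw no conclusion from it. No additional tracing is required.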